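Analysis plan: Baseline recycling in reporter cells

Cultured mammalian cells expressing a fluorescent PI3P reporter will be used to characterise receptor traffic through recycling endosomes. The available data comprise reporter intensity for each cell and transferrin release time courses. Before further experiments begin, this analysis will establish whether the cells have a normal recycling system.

We will judge integrity by Rab11a position. PI3P reporters can mimic Vps34 inhibition and abolish the pericentriolar compartment without slowing release, even in dim cells.

After loading transferrin for 45 minutes, we will stain Rab11a and γ-tubulin and collect confocal stacks. Juxtanuclear Rab11a divided by total Rab11a, both corrected for background, and transferrin overlap with Rab11a will be plotted against reporter intensity. Only expression levels matching untransfected, tag-only and non-binding controls will qualify. If none does, we will use probe-free cells. The probe evidence comes from fibroblasts, so this comparison also tests whether our cells are susceptible.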